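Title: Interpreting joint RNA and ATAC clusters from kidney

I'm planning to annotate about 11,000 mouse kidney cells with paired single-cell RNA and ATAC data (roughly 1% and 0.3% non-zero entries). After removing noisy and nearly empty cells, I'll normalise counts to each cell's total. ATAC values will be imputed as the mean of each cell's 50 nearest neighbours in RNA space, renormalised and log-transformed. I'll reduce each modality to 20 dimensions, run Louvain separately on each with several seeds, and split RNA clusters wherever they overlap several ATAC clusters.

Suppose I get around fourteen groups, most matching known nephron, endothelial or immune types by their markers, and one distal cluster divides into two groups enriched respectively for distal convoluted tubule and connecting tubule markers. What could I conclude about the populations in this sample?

Let's walk the material through. Dissociation frees cells but also stresses them and loses fragile types. Detergent admits the transposase but leaks RNA, spreading abundant proximal tubule transcripts around. Washes, filters and tube walls lose material unevenly, and transposition efficiency varies.

Could that uneven quality create our groups? Normalising totals leaves detection differences, so it could split off an odd cluster. To explain the distal division, though, it would have to raise Slc12a3 and Pvalb in one group while raising Calb1 and Scnn1g in the other. Poor recovery generally lowers both programmes, and ambient RNA adds similar background, so this is unlikely.

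Then we impute. Averaging over RNA neighbours makes ATAC inherit RNA structure, so their agreement isn't independent confirmation. That limits claims about chromatin, but averaging ATAC cannot manufacture coherent differences in measured RNA markers.

We can conclude that the sample contains the expected nephron, endothelial and immune populations, including distal convoluted and connecting tubule cells, which the initial RNA clustering merged. Those two probably meet along a gradient. Fourteen is our working partition, unmatched groups remain provisional, and the proportions describe recovered cells rather than intact kidney.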